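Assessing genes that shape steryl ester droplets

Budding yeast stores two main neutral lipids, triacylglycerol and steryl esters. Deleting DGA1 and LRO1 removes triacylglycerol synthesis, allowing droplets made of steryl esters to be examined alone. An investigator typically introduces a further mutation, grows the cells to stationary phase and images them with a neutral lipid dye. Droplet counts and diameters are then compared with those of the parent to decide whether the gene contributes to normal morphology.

The most consequential choice is growth temperature. At the customary 30°C, such cells contain a few small droplets or none, leaving little room for a defect to appear. Even seipin mutants look almost normal. At 37°C, steryl ester content and droplet number rise, and seipin mutants accumulate conspicuously tiny and supersized droplets.

Inoculate overnight precultures at OD600 0.1 into inositol-free synthetic medium containing 2% glucose, and shake at 200 rpm and 37°C for 24 hours. Longer incubation is not needed. Use at least three biological replicates, a sei1Δ or ldb16Δ control in the same background, and companion cultures at 30°C. Verify that every strain is stationary and viable. Stain with 1 µg/mL BODIPY 493/503, image whole cells, and compare size distributions, since averages can conceal opposing changes.

Accept an absence of effect only when warming has increased parental droplet numbers and the control is unmistakably defective. Heat also alters membrane lipids, so added steryl ester may not explain everything, and genes outside the seipin complex may respond differently.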